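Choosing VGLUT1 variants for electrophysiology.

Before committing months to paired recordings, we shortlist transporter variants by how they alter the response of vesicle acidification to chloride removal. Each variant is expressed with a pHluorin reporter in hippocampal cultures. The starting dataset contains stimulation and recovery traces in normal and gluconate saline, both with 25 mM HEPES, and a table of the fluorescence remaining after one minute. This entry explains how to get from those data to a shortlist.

1. Record wild type and each variant in chloride, gluconate and non-buffering methanesulfonate, at both 5 and 25 mM HEPES, before ranking anything. This step matters most. Low chloride makes final pH sensitive to the buffer inside recycled vesicles, so the starting table may reflect a plateau that another recipe would abolish. Using the same HEPES everywhere does not prevent this. Keep all six conditions even if gluconate's calculated buffering looks trivial.

2. Introduce each solution shortly before recording, so that the cytosol has little time to change.

3. Mark GABAergic boutons with a luminal VGAT antibody and treat them separately, because they may follow different rules.

4. Set baseline to 0 and the end of stimulation to 1, because substitutes lower response amplitude. Fit P + (1 − P)exp(−t/τ) with P free, since a single late reading confuses slow and unfinished recovery.

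5. Isolate acidification from endocytosis by rapidly perfusing MES saline, pH 5.25, directly after stimulation. Image at about 5 Hz and fit the protected signal. Controls should give roughly 5 seconds at room temperature. Repeat without stimulation to determine background and perfusion speed.

6. Convert a plateau to pH only if it resists the acid, which shows that it is internal without explaining it. With f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), calculate q = f(5.6) + P × [f(7.3) − f(5.6)], then pH = 7.09 − log10(1/q − 1)/1.35. P = 0.1 gives about 6.3.

7. Shortlist variants by effects that hold with both substitutes at both HEPES concentrations. This will probably mean comparing their low-chloride slowing with that of wild type. If a plateau survives every substitution condition, investigate retrieval, free calcium and a real need for chloride.

8. Confirm the pattern in your wild-type cultures, because the evidence is thin and the mechanism unproven. Do not assume it extends to isolated vesicles.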